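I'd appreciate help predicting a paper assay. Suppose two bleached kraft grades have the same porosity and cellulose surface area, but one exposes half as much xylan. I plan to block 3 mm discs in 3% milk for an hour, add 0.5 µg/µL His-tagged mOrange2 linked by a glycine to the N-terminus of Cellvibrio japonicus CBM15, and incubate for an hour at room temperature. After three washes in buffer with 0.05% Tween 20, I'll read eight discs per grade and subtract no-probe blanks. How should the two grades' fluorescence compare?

The grade exposing half as much xylan should give roughly half the blank-corrected fluorescence of the other.

CBM15 binds xylan chains, and each bound module carries one mOrange2, so the signal follows the number of sites the probe can reach. With porosity matched, access and washing should be similar, and about the same fraction of sites should remain occupied on both grades.

That proportion would be compressed if the discs used up the probe, but you have a large excess. Your solution is roughly 11 µM, and a 100 µL portion would supply 50 µg, whereas a disc weighing about half a milligram is likely to bind a few micrograms at most. Both grades therefore see nearly the same free concentration. CBM15 has little affinity for insoluble cellulose, and the milk and Tween keep nonspecific sticking low, so the shared cellulose surface should add little signal.

Eight discs per grade should comfortably resolve a twofold difference against ordinary variation across a sheet.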